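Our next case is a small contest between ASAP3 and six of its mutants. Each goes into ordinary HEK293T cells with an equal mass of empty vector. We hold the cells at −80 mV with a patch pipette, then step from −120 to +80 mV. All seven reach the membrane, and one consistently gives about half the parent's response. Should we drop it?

Yes, if response size is your goal. You would hesitate if these cells had been hyperpolarized with Kir2.1. That protein blunts ASAP-type sensors even under clamp, by different amounts in different mutants, so a good candidate can look poor.

But look at what we transfected. The second plasmid is empty, and the pipette supplies the negative potential. There is no added channel to blame. Normalize each cell to its fluorescence at −120 mV, calculate F(−120) − F(+80), and rank the averages as you normally would. This mutant simply responds less over that range.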